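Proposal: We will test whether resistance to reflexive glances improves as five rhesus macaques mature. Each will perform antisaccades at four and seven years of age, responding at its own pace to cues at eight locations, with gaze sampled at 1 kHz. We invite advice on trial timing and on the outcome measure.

Review: The subjects decide how long to process each stimulus. Whenever success depends on that interval, an average reflects pacing as well as ability. Adults that merely wait longer, or forget the rule less, would appear better at resisting the cue.

Percent correct mixes capture, lapses and timing, so I would compare curves of accuracy against cue-to-saccade time. Capture in macaque gap tasks peaks near 100 ms, which unhurried animals seldom sample. Make fixation offset the go signal, and interleave trials where it precedes the cue by 100 ms, occasionally 200 ms, with zero-gap and overlap trials. Keep fast guesses, and collect several thousand trials per animal and age. Findings differ between labs, so check in a pilot that your curves start near chance and dip. Then compare the dip and the time to reach 75% correct, taking lapses only from each age's plateau.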